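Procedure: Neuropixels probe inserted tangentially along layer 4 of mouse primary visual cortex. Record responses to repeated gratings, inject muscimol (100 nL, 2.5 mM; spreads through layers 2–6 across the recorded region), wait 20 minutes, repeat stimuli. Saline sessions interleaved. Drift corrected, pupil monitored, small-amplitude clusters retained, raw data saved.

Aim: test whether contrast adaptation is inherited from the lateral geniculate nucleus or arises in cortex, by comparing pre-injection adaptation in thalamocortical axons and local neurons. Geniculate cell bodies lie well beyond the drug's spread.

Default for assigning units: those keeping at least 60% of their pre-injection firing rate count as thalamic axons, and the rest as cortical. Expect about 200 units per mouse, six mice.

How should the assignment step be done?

For the 60% rule to work, cortical neurons must fall below that line, geniculate axons must stay above it, and any errors must be unrelated to adaptation.

The first condition is plausible, since the drug covers the recorded region and should nearly silence local cells. Drift correction, pupil monitoring and saline sessions address changes from movement, arousal and injection, while keeping small clusters gives axons a chance of being detected.

The second rests on the geniculate being beyond the drug's reach. That excludes direct action, but you are also silencing layer 6, which feeds back to the retinotopically matching geniculate cells, exciting them directly and inhibiting them through the reticular nucleus. Their rates could therefore rise or fall, and saline cannot reveal this. Findings on how much cortical silencing reduces geniculate firing vary across labs, but a true axon dropping to half its rate would be called cortical.

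Analyzing only pre-injection responses doesn't remove the problem, because the labels still come from after the injection. If the axons most dependent on feedback also adapt differently, you would selectively move them into the cortical group, which could create or conceal the difference you are testing. More units would not reduce that bias.

You therefore need evidence of identity that doesn't depend on retained rate. Your raw data allow this, because axons tend to have brief, often triphasic spikes, with small propagation delays across channels. Width alone would confuse them with fast-spiking interneurons, and axonal shape alone doesn't establish origin, but short-latency visual responses that persist during cortical silencing would support a geniculate source.

I would replace the 60% rule with assignment from pre-injection multichannel waveforms and latency, blind to adaptation, using muscimol as corroboration. Call a unit a putative thalamic axon if it looks axonal and keeps clear stimulus-locked firing, even at a much lower rate. Call it cortical if it looks somatic and is nearly silenced. Leave conflicting cases unassigned, and check whether your conclusion holds when they are placed in either group.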